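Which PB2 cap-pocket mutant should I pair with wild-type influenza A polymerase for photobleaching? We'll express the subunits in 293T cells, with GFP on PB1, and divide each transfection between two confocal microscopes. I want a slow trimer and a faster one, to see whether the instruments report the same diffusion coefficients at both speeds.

A mutant named for one defect may have others, and that misleads whenever its behaviour is credited to the named defect. Deleting noncoding DNA, for example, can also remove transcription stop signals, possibly altering a neighbouring gene in a way mistaken for lost regulation. Likewise, F363A assembles properly but loses most of its RNA polymerase II association, so its speed can't be attributed simply to lost cap binding.

You, however, are asking whether two instruments agree about the same material. Whatever makes the mutant fast will do so under both microscopes.

Use F363A, which moves about four times faster than wild type. F404A moves normally and would give you no contrast. Match the temperature, bleach about 1.4 µm², record every 0.4 seconds for roughly 30 seconds, and compare about 30 cells per construct on each instrument.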